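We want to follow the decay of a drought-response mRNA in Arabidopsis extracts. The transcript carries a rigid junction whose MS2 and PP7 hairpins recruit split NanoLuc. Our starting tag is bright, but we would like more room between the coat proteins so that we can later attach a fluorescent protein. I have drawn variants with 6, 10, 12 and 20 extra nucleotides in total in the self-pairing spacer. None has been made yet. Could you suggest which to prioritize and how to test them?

Your best prospect is the variant with 20 extra nucleotides. In a rigid junction, the direction in which the hairpins face matters more than a modest increase in separation.

1. Fold each whole tag and count the pairs added between the hairpins relative to your bright version. Expect one pair per two nucleotides, since the insert forms both strands.

2. Multiply the pairs by 33 degrees for rotation and 0.28 nm for extension. Your variants come to roughly 100, 165, 200 and 330 degrees, with 0.8, 1.4, 1.7 and 2.8 nm of extension. Multiplying nucleotides instead would double these figures and make 10 and 12 look ideal.

3. Rank by closeness to a whole turn, then by distance. The 10 and 12 variants may be near background. The 20 faces almost the original way and should recover part of the signal.

4. Test a series from 0 to 24 added nucleotides in steps of two. The conversion is inferred from one scaffold family, and junction geometry can shift the angles, so the trough might come near 8 and the rebound near 18. A rebound supports rotation as the cause, because distance alone predicts a steady fall.

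5. Try both hairpin orders before altering stems or linkers. Order can decide whether there is any light, while longer flexible linkers are unlikely to rescue a tag that faces the wrong way.

6. Use low-affinity SmBiT and report fold change over extract with reporter but no tagged RNA. Include a flexible tag as a benchmark. Single hairpins and a binding-defective mutant should stay dark, and any dark candidate needs a folding check.

7. Titrate the RNA and compare equal amounts, since an excess distributes the halves onto separate transcripts.

8. Rescreen neighboring spacers once you attach the fluorescent protein, because its bulk can move the optimum.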